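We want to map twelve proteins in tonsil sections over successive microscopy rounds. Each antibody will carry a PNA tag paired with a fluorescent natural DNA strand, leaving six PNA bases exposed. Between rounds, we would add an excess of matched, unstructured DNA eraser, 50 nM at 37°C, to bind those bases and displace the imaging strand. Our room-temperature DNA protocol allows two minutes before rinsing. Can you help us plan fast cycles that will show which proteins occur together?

Rushed erasure would leave fluorescence that masquerades as colocalisation in the next round. For the sequences characterised, DNA displacement from PNA at 37°C keeps accelerating beyond six exposed bases through ten, only approaching 10⁵ M⁻¹s⁻¹, presumably owing to strong PNA–DNA pairing and the warmth. Expose ten bases, and initially budget tens of minutes. On spare sections, follow erasers pairing with six, eight and ten bases, beside an eraser-free control, until fading stops. Keep ten unless fewer work as quickly, and rinse only after the measured time to reach background.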